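Blotting with the antibody 6E10 is meant to measure amyloid-β in mouse brain. Yet mice making mutant human tau and no human amyloid precursor can give a 55 kDa band, possibly tau itself, that could pass for a 56 kDa amyloid cluster.

Capillary electrophoresis is used to measure DNA left outside lipid nanoparticles. Under conditions that suit mRNA, free plasmid travels with the particles, so packaging can look complete. In both methods, one position can have two occupants.

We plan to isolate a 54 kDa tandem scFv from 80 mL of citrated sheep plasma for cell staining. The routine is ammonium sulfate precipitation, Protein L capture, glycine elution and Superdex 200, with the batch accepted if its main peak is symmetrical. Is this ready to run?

Not quite, because acceptance depends on position alone, which merges similarly sized molecules. Protein L is trusted to be selective, as 6E10 is, and anything travelling with the monomer would inflate its purity.

From bovine plasma, supposedly ignored by Protein L, eluates can contain IgG, albumin–product complexes and roughly 50 kDa kappa chains that accompany the monomer. For sheep this is a suspicion to test.

1. Assay the neutralized eluate for sheep IgG by ELISA.
2. If present, use Protein G in PBS. IgG binds and the Fc-free product should flow through. Check recovery.
3. After sizing, silver-stain 500 ng per fraction, nonreduced and reduced. Kappa dimers may persist, and should drop to 25 kDa on reduction.
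4. Blot for albumin, and pool the cleanest monomer fractions.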